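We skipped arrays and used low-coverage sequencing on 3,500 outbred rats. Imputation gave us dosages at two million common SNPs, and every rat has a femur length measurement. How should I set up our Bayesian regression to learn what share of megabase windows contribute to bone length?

Sequencing also leaves you with far more markers than animals. Fitting them all under one effect variance can make almost every window look relevant, while per-window variances leave the share close to wherever you initialise it. Select around 50,000 evenly spaced SNPs and estimate the share with a common variance, using widely separated starts. Causal locations are unaffected by this selection. Then analyse all dosages with the share fixed at that posterior mean. This is unproven for real traits, so first test whether you recover a known share simulated on your rats' genotypes.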